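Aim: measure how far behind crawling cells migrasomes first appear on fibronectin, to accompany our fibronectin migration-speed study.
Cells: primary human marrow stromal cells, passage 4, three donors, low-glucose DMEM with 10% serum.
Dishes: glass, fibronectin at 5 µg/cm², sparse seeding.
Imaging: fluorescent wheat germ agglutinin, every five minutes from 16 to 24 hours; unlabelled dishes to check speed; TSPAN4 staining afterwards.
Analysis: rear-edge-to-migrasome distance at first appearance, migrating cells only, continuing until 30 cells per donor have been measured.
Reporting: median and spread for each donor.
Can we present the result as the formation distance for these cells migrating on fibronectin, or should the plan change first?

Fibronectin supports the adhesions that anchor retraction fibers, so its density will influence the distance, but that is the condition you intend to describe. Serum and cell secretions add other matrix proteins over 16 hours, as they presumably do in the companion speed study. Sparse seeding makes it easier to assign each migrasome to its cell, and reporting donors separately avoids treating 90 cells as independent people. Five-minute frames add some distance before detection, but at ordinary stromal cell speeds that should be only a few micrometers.

The label has sensible checks already. Unlabeled dishes would reveal a substantial disturbance of crawling, and TSPAN4 staining supports calling the swellings migrasomes. Filming also separates newly formed structures from those left earlier.

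The remaining question is whether the cells that get measured match the claim. Only some may both crawl and produce migrasomes during the eight hours, and fibronectin need not be the surface that gives the most. That would matter if the aim were to maximize yield or estimate production across the whole culture. Here the quantity is a distance behind a moving cell on this particular substrate. Stationary cells fall outside that definition, and cells without migrasomes have no distance to contribute. Since collection continues until 30 cells per donor have been measured, scarce events cost microscope time without leaving the dataset short. Keeping fibronectin also lets the result sit beside the speed study.

Run the plan as written. Present each donor's median and spread as the formation distance, measured at first visible appearance, for these cells migrating on glass coated with 5 µg/cm² fibronectin.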